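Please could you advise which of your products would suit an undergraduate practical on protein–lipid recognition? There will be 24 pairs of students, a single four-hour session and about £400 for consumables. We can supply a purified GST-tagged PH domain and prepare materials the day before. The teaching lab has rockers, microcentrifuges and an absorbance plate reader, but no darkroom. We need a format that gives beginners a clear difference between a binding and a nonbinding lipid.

I would use nitrocellulose lipid dot blots with a colorimetric readout, which gives visible spots without a darkroom. I can't confirm particular products or prices, but 24 commercial pre-spotted strips would probably exceed £400, so spot your own.

You need nitrocellulose, PC, your domain's target lipid, fatty-acid-free BSA, HRP-conjugated anti-GST and precipitating TMB for membranes. If you have a choice, PLCδ1 PH with PI(4,5)P2 is a dependable pairing. Price the antibody and phosphoinositide first, as they will take most of the budget. Buy long-chain lipid, since short-chain versions wash off.

The day before, prepare 30 small strips with 1 µL spots containing 100 and 25 pmol of each lipid, plus a solvent blank and a dot of GST protein as a detection control. About 100 µg of phosphoinositide is ample. Dry them and refrigerate in the dark.

Students block for 30 minutes in TBS with 3% BSA, incubate with 1 µg/mL protein for an hour, then with antibody for 45 minutes, using 2 mL per strip. Three five-minute TBS-Tween washes follow each of the last two steps. With ten minutes of development, this takes about three hours.

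Trial it beforehand, including GST alone, and keep a developed strip as a backup. If spots are faint, try putting a dry strip straight into fresh blocker containing the protein, since blocking first may mask the lipid. The benefit on nitrocellulose in TBS is uncertain, so compare both orders. If you want binding curves, lipid-coated plates with soluble TMB suit your reader, but need more optimisation.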